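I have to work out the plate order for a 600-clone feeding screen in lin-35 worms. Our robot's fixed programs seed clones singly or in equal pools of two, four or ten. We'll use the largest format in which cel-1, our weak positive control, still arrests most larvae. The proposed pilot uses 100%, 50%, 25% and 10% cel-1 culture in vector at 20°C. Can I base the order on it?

These are big steps down from a barely sufficient treatment, and a response perched just over a threshold can disappear within the first. That's probably why cel-1 arrest can dwindle to about 5% with only a third of the food replaced. If I needed a baseline for detecting enhancement, this series could miss it.

But I'm choosing among four formats, and the pilot tests the exact share that a clone gets in each. Whether arrest fails at 85% or at 55%, pairs fail and we screen singly. No intermediate mixture could change my order.

I'll run the series as written, then order 600, 300, 150 or 60 plates per replicate, plus controls, according to the largest format that passes.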